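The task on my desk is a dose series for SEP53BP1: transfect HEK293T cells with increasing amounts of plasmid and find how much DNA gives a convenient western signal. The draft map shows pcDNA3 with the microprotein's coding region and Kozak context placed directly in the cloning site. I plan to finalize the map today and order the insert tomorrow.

Only the vector's short leader sits ahead of this ORF, and the roughly 400 native nucleotides are gone. That looks tidy, since it drops an upstream ORF and a competing AUG, but in HEK293T cells this arrangement makes lots of message and no detectable SEP53BP1. I could spend the week titrating blank lanes.

So I need the V3 leader back, with each of its two AUGs rewritten as GCG. That yields more than simply restoring the natural version. Could I order half of it? No, protein drops as the 5′ end is shortened. Nor can I borrow an unrelated leader of the same size and GC content, because the benefit belongs to this particular sequence. It may aid start-codon recognition or supply more translatable RNA, and I'd order the same DNA either way.

I'll give one lane to empty vector and one to a start-codon mutant so that I know which band to quantify. I'm redrawing the map with the complete mutated leader and basing the dose series on it.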